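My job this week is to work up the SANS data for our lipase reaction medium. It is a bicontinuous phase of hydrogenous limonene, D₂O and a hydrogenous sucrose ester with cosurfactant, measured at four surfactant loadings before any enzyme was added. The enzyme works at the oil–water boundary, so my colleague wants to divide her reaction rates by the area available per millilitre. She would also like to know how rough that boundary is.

These curves arise from differences in scattering length density, chiefly between D₂O and oil. Hydrated sucrose headgroups probably form a third level, adding a q⁻² contribution. The standard tail fit, I = Kq⁻⁴exp(−q²t²), would absorb it as less roughness t and more area, making her normalised rates too low. That explanation is untested, so I need to check our own curves.

First I will get the period d and correlation length ξ from Teubner–Strey fits. With an independently fixed background subtracted, I will fit each tail and see whether q⁴exp(q²t²)I levels off past the peak. If a hump persists as I vary background and t sensibly, the model has failed, and a narrower window won't rescue it.

Next comes S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq and φ the oil share of oil plus water. I want (d/2)(S/V)/[φ(1−φ)] near 6–7, and a value like 9 would suggest inflated area.

For curves that level off, she gets S/V and t labelled apparent. For the others, she gets d, ξ and the model-dependent estimate 14φ(1−φ)/d, with no roughness.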